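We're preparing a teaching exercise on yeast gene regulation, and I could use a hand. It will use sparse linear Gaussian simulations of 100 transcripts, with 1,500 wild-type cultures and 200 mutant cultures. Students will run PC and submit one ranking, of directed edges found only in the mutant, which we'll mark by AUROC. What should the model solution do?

Use ordinary size matching. It would offer no AUROC benefit if students were hunting edges exclusive to the plentiful wild type, where full-size bootstrapping does at least as well. Your exercise asks only about the scarcer mutant, and there matching ties or wins, with its gains on Gaussian data mainly in PC's oriented edges.

Have the solution run PC on many bootstrap samples of the 200 mutant cultures and on many sets of 200 wild-type cultures drawn without replacement. Rank each directed edge by mutant frequency minus wild-type frequency.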